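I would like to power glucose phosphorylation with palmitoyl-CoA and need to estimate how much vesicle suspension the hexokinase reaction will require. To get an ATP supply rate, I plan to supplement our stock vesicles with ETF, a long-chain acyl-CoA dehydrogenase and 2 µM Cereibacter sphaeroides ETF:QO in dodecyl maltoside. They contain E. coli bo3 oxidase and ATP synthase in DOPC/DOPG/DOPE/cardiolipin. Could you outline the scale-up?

A quick estimate from that mixture would wrongly suggest that acyl-CoA cannot supply ATP, or, if based on oxygen uptake, promise ATP that is not there. ETF:QO added after assembly carries electrons but in practice delivers no ATP from acyl-CoA. Your dose is also four times the roughly 0.5 µM at which it harms NADH-driven synthesis, although NDH-2 can be added that way at 1 µM.

First co-reconstitute, so that ETF:QO is present before detergent removal. Expose 4 mg of liposomes in 400 µL, containing 60 nmol ubiquinone-10, to 0.5% sodium cholate on ice for 10 minutes. Follow with 207 µg synthase, 35 µg oxidase and finally 119 µg ETF:QO. After 15 minutes at 4 °C in 500 µL, keep the sample cold while you desalt, spin for an hour at 100,000 × g and resuspend in 200 µL.

Then measure ATP from palmitoyl-CoA, subtracting a blank with 100 µg/mL gramicidin A. Budget for yields as low as about 1% of theoretical. Divide your required ATP rate by the measured rate per microliter, and prepare that volume.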